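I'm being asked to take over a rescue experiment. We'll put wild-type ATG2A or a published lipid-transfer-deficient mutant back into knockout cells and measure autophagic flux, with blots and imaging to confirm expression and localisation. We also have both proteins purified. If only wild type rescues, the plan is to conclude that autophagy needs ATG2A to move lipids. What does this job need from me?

That conclusion needs a mutant that has lost transfer alone, and ATG2A also tethers membranes. Bench experience says I should expect these published mutants to tether poorly in vitro too, though that isn't established in cells. Blots and images won't tell me, since neither measures tethering. Even a low transfer signal could come from poor tethering.

So I'll run mutant, wild type and a no-protein control side by side with donor and acceptor liposomes, at a few protein concentrations around 250 nM. In the same wells I'll read absorbance at 405 nm for tethering and NBD dequenching for transfer. Protein without liposomes will reveal aggregation.

Normal tethering with lost transfer would support our conclusion, given normal expression and localisation. If transfer is normal, I won't call the mutant deficient under these conditions. If both fall, I'll check protein quality, then retest both proteins with 100 nM WIPI4 to see whether tethering recovers. If it stays low, I'll report failed rescue as consistent with a transfer requirement and state that impaired tethering cannot be excluded.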